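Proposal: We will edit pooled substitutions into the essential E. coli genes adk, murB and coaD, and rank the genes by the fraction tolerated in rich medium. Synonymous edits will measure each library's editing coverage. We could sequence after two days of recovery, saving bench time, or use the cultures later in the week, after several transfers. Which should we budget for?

Review: Unequal editing efficiency is the obvious objection, but your synonymous edits will reveal that. My concern is that being present early stands in for lasting success. Such signs flatter whenever a harder requirement lies ahead. In hot conditions, many mosquitoes with malaria cysts in the gut never get parasites in their salivary glands, so cyst counts exaggerate infectiousness.

Your early reads are the cysts, and sustained division is the hurdle still to come. Defective variants can outlast recovery, probably on spare enzyme capacity, and vanish at gene-specific rates. The slowest gene will look too tolerant, which could reorder your ranking.

Budget for the transfers. Expand overnight, then passage three cultures per library at OD600 0.5 or below, sampling at 0, 5, 10 and 15 generations. Plot each gene's fraction of missing edits, and call tolerance at one shared point where all three curves have flattened, extending if any still rises.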